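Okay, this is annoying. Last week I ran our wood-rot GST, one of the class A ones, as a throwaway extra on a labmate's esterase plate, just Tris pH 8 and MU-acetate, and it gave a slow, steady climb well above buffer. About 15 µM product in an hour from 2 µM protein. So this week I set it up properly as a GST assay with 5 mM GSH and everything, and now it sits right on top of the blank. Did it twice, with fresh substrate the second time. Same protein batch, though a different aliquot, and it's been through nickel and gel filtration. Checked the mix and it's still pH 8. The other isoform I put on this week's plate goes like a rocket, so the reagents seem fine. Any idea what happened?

My bet is that the GSH is inhibiting it. Class A fungal GSTs can slowly cleave MU-acetate without GSH, and adding it speeds some isoforms up but shuts others down, which fits both your plates. The ester probably binds in a ligand pocket overlapping the glutathione site, so GSH displaces it. Masking comes second: GSH attacks MU-acetate by itself at pH 8, and at 5 mM that background could bury your 0.25 µM per minute. A dud aliquot comes third.

Compare the two weeks' blank slopes in µM per minute, then settle it on one plate. Run both aliquots, if you still have the old one, in last week's conditions with 0, 0.05, 0.2, 1 and 5 mM GSH. Use triplicates, matched enzyme-free blanks and an MU standard, and start with the ester.

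If the enzyme's extra rate disappears while the blank is still quiet, it's inhibition. If it persists until the blank's scatter swamps it, it's masking, so use less GSH, more protein or pH 7. S-methylglutathione is a good cross-check because it has no thiol to raise the blank. If this week's aliquot fails even without GSH, thaw another.

Last week's result was about seven turnovers an hour, which is reasonable for these enzymes, but a trace of E. coli esterase could manage that even after two columns. Check that the activity tracks the protein peak across gel filtration fractions, or test a mock purification. If it holds up, assay this isoform without GSH. You can then use inhibition of that reaction to measure ligand binding.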